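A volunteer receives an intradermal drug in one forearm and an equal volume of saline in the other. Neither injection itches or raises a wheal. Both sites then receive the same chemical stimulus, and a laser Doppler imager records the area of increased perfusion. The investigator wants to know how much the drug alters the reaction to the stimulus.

Let S be the injection's flare, D the drug's addition, C the stimulus response and I its modification by the drug. The arms yield S + D + C + I and S + C, so subtraction leaves D + I.

Symptomless skin does not make D zero. For 100 µl, S is about 3 cm², and 1 mg furosemide adds 3–4 cm². Therefore, measure D as drug minus saline at unstimulated sites, at matching times, and subtract it to estimate I.

Additivity is only approximate, and reports conflict, so verify these sizes locally.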